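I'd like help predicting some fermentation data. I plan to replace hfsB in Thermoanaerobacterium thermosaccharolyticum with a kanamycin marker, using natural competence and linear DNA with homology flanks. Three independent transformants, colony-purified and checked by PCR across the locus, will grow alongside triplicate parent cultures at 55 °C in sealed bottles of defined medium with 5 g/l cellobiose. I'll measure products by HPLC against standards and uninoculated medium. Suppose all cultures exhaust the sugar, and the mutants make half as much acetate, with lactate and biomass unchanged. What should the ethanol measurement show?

Let's start with the balance. We have about 14.6 mM cellobiose, enough for at most 58 mM of two-carbon products before subtracting biomass and lactate. Making acetate requires disposal of electrons, mostly as hydrogen, whereas making ethanol consumes them. Disrupting hfsB, a putative regulatory component of the hydrogenase system, plausibly shifts that split. With sugar use, lactate and biomass unchanged, the missing acetate carbon must go elsewhere.

Could we be measuring a contaminant or the wrong modification? It would have to recur in three independent, colony-purified transformants and escape PCR across the locus, which is unlikely. Could another product take the carbon? This species can make butyrate, depending on strain, so we should read that peak too. It would have to rise by one mole for every two of acetate lost to erase the ethanol gain, and reduced hydrogen disposal favours ethanol instead.

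The handling gives us little trouble. The marker does not consume fermentation products, and we can omit kanamycin from the comparison. Sealed bottles retain hydrogen, but both strains start under the same conditions. Very little ethanol enters the headspace, especially after cooling, and uninoculated medium reveals any background from additives.

We should therefore see more ethanol in the mutants, by roughly one mole per mole of acetate lost. For illustration, if acetate falls from 20 to 10 mM, ethanol should rise by about 10 mM, or 0.46 g/l, with less hydrogen produced. The fold increase depends on the parent's starting yield.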